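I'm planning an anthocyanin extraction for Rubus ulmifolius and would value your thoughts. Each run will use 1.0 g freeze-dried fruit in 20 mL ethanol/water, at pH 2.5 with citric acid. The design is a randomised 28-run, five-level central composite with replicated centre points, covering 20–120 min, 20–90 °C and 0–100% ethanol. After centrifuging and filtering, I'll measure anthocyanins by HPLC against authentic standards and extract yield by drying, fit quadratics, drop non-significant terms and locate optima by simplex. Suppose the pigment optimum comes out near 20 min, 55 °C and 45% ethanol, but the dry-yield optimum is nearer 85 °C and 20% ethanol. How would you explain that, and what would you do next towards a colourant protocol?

The two responses measure different things. HPLC counts intact anthocyanins, whereas drying weighs everything non-volatile, mainly sugars, acids and soluble polysaccharides. Pigment is a small fraction of that mass, so dry yield could rise even if all the colour were destroyed. Added citric acid also counts as yield, and its mass should be subtracted, especially if the dose varies with solvent. It cannot create an anthocyanin peak.

A quadratic across such wide ranges could misplace the optimum or overstate its height. Here, however, the predicted optimum lies almost on the design's axial point at 20 min, 55 °C and 50% ethanol. A serious error would be visible against that measured run, so there is little room for a fictitious maximum. Because 20 min is the lower boundary, a shorter extraction may work equally well.

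The separate optima are therefore chemically sensible. Anthocyanins leave freeze-dried fruit quickly in acidified aqueous ethanol, and further heating increasingly degrades them, while hotter, wetter solvent dissolves more pectin and other bulk solids. For a colourant, adopt roughly 20 min, 55 °C and 45% ethanol, confirm the prediction, and report pigment per gram of both fruit and extract. Next, try 5–20 min and higher solid loadings, remove ethanol under vacuum below about 40 °C, and dry with a carrier such as maltodextrin. Then test colour and pigment retention during storage and in the intended food.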